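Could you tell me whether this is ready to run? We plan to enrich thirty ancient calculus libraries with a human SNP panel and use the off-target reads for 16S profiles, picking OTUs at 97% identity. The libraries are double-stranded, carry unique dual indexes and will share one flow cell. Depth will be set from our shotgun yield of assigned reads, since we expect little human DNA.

Index hopping is the usual concern with a shared run, but your unique dual indexes let you discard hopped reads.

I would pause over borrowing a yield from material that has been through one step fewer. A treatment can leave a library's broad composition looking the same while changing how much passes a strict filter. Your extra step is the panel, and your filter is OTU picking, so the budget may be optimistic and leave samples too shallow to compare.

Whole human genome capture can roughly halve the fraction of calculus 16S reads assigned to OTUs, even though the 16S proportion holds and human content stays below 1%. The remaining reads give similar phylum profiles. Nobody knows the cause, and SNP panels are untested, so in your case this is only a suspicion.

Before booking the full run, sequence several libraries before and after enrichment and process them identically. Record the 16S proportion and assignment rate separately, and compare phyla at equal assigned depth. Divide the captured assignment rate by the shotgun rate. If you get about 0.5, budget twice the depth, provided duplication is low enough for extra sequencing to find new molecules.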